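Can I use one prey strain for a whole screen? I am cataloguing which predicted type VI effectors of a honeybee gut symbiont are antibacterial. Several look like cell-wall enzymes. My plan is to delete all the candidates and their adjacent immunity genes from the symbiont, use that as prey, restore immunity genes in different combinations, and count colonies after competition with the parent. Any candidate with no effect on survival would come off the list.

Prey counts fall only when the prey is susceptible, and deleting immunity does not guarantee susceptibility. A species can survive its own active, properly delivered effector, so your screen could discard a real effector together with its immunity gene. The evidence is limited to a few cell-wall-targeting examples, but you can check with a second prey.

Express each candidate in laboratory E. coli, adding a periplasmic signal peptide for wall enzymes. Toxicity suggests suitable prey but says nothing about delivery.

Next make an attacker without any antibacterial effectors, retaining its immunity and structural genes. Otherwise, the remaining effectors will kill foreign prey whichever candidate you test. Compare wild-type and secretion-deficient secretomes to catch overlooked ones. Confirm that Hcp secretion persists and killing matches a secretion-deficient control. Use catalytic inactivation if deletions spoil secretion.

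Return one candidate at a time, verify its secretion, and compete against both species with and without the adjacent immunity gene. Compare log counts within species. Keep anything that kills either prey, and try further species or conditions for the rest.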